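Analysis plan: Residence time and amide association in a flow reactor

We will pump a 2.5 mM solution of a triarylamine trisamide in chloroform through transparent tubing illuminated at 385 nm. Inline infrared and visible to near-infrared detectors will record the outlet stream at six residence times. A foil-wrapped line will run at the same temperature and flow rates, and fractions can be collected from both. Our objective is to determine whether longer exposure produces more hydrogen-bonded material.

Primary quantity. We will calculate α = 1 − A/(cℓε), with A the integrated 3433 cm⁻¹ absorbance, c the total concentration, ℓ the cell thickness and ε the integrated absorptivity of dissociated neutral molecules. Feed and wrapped-line values will be estimates. Illuminated values, and their increases over the feed, will be upper bounds.

Rationale. Longer exposure can also generate more radical cations. These deplete free N–H absorption well beyond their own share, apparently by associating with neutral molecules. A rising α therefore cannot establish additional bonding, and we will not correct it by subtracting radical content.

Oxidation checks. Fractions will undergo immediate EPR against TEMPO. We will compare normalised radical content, 820 nm absorption, 1566 cm⁻¹ intensity and N–H loss across residence times. Absorption near 3200 and 1566 cm⁻¹ will not count as bonding. This comparison also tests those assignments, which rest mainly on kinetics in few compounds.

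Decision rule. We will conclude that light promotes assembly only if the 3290 and 1655 cm⁻¹ bands exceed wrapped-line values and prompt small-angle scattering concurs.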